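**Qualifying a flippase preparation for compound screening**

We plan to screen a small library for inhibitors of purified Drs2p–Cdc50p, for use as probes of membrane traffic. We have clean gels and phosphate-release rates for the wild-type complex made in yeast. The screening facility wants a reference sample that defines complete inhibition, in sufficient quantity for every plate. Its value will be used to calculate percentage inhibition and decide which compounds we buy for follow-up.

The usual reference is D560N grown at wild-type scale, but this aspartate mutation leaves both subunits very poorly expressed. Concentrating the meagre eluate can inflate contaminant activity, raising the baseline and exaggerating inhibition.

1. **Make E342Q the reference.** This dephosphorylation mutant lacks specific activity, retains Cdc50p and gives wild-type yields.
2. **Blot equal membrane protein from small mutant and wild-type cultures for both subunits.** Purification cannot make up for poor expression.
3. **Compare pilot eluates from equal culture volumes against wild-type dilutions.** Loading equal ATPase hides shortages, and the existing yield evidence is only qualitative.
4. **Grow the wild-type volume divided by r.** Here r is mutant yield per litre over wild-type yield, so this supplies equal amounts.
5. **Assay with and without PI4P, keeping phosphatidylserine present.** The difference, Δ, removes background. The reference should have Δ near zero and a normal background per eluate volume, and its gene should fail to rescue a deletion strain.
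6. **Rank compounds by 100 × (Δuntreated − Δtreated)/(Δuntreated − Δreference).** This keeps inhibitors of the background from being counted as hits.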